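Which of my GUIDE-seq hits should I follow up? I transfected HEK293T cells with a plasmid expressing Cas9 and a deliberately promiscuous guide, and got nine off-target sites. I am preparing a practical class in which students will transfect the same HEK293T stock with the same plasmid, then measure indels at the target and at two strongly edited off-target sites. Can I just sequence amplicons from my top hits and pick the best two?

Your students will use the same cells and delivery that you used for discovery, and they need only two sites that edit well there. Your plan is right.

A GUIDE-seq list becomes inadequate when someone generates it in a plasmid-transfected line and uses it to declare a guide specific in primary cells given Cas9 ribonucleoprotein. Every hit can be negative in those cells while sites found only by a homology search are edited. That claim requires deep sequencing of both experimental and predicted candidates in the therapeutic cell type. You are neither changing systems nor claiming specificity. Your screen may have missed a site, but that would not make the two you choose any less useful.

Go ahead as follows:

1. Take the five or so hits with the most GUIDE-seq reads. Read counts are only a rough guide to indel frequency, so it helps to have spares.
2. Design primers for those sites and the target, and check that each pair gives a single product from a unique locus.
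3. Transfect replicate wells using the class protocol, without the GUIDE-seq tag. Include mock-transfected wells.
4. Harvest DNA when the students will, and sequence the amplicons.
5. At each site, divide the reads with an indel at the cut position by the total aligned reads, and subtract the mock value.
6. Choose the two off-target sites with the strongest reproducible editing and low background. If the class will use a less sensitive readout, confirm that it detects both.

In the handout, describe them as two confirmed off-target sites for this guide under these conditions.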